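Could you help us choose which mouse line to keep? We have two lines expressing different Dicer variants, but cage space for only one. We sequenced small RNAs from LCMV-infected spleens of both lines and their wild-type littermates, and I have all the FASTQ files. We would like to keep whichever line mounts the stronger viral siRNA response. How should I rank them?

A quick ranking by viral 21–23-nt reads could favor whichever line simply has more viral end fragments. In spleen, expect a dominant 20-nt RNA made of one non-templated 5′ G and 19 terminal bases. It appears largely Dicer-independent, and its 21-nt relatives would count toward your score. Purifying RISC would not get rid of them. Here is what I would do.

First, build one reference containing mouse and full-length viral segments. Run 18–32-nt reads through STAR in local mode with splicing disabled, a minimum of 16 matched bases, a mismatch fraction capped at 0.1, and both length-scaled thresholds, score and match, at zero. Keep multimappers, counting each once. Allow three soft-clipped bases at most, and add them back when measuring length.

Next, list your top viral reads with their positions, strands, lengths and extra bases. Flag those starting at a terminus with the added G, checking both ends of both segments. Look for a trailing C in reverse-strand records, and check whether your reference includes the G, because then it will not be clipped. Leave all other terminal reads in, or you will discard many of the likely siRNAs you want to compare.

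Score each animal as 1,000,000 × unflagged 21–23-nt viral reads, summed over both strands, ÷ host miRNA reads. Rescore with the flagged 21–23-nt reads included. The size of the inflation is not established, and some flagged reads could be Dicer products, so see whether your ranking holds both ways.

Finally, look for a roughly 22-nt peak on both strands. Tally each strand's 5′ positions modulo 22, segment-wide and in the terminal 100 nt, making sure one sequence is not driving the pattern. Compare Dicer-deficient material if you have any.

Spleen can lack that peak even with enhanced Dicer activity. In that case, you have only candidate siRNA-sized reads, and I would not retire a line on that basis.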